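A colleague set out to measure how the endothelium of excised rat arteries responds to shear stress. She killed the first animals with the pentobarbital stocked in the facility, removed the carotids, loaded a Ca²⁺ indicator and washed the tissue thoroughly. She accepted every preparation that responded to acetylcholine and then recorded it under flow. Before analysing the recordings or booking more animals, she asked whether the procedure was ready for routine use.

Switch to rising CO₂ at the locally approved fill rate, and confirm death by an approved method that spares the neck. Some pentobarbital formulations almost abolish flow-evoked Ca²⁺ signals, and washing does not restore them. Her acceptance test would miss this, because suppressed cells still respond to acetylcholine.

If pentobarbital is required, she should first compare flow responses after that exact product and after CO₂ in a few rats, expecting nearly all cells to respond. The evidence comes from one laboratory's rat carotid work, but the brand matters: Pentoject suppresses the response and Euthatal does not.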